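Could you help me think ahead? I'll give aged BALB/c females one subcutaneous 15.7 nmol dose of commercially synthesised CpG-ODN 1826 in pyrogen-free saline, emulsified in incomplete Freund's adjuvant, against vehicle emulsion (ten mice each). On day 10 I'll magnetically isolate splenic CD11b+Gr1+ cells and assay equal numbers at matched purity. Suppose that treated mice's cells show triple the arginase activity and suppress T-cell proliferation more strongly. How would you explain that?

I start with the dose: 15.7 nmol of this 20-mer is about 100 micrograms, a substantial TLR9 stimulus, and the oil depot prolongs exposure. CpG is best known for promoting Th1 responses, but sustained inflammation also drives splenic myelopoiesis and regulatory feedback, so suppression at day 10 is plausible, especially in aged mice already biased towards myeloid production.

Could endotoxin in the oligonucleotide be responsible? I would expect a lasting splenic effect from one subcutaneous injection to need something approaching micrograms of LPS. Even at a pessimistic one endotoxin unit per milligram, this dose would carry roughly 0.01 nanograms. The material is chemically synthesised, the saline is pyrogen-free, and both groups receive the adjuvant, so I dismiss that explanation.

I also wonder about the mixture within the isolate. Equal numbers at matched purity rule out simply assaying more CD11b+Gr1+ cells, but that population includes both monocytic and granulocytic cells. For composition alone to triple activity, a subset supplying nearly all the arginase would need to triple its share. A smaller shift could well contribute, and Ly6C/Ly6G staining would show it. Either way, the population has become more suppressive.

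My explanation is that CpG, acting through TLR9, has induced myeloid-derived suppressor activity as a brake on prolonged inflammation. Cytokines such as IL-6 and IL-10, acting through STAT3, and possibly IL-4 through STAT6, are likely to raise arginase-1. The enzyme depletes local arginine, reducing T-cell CD3 zeta expression and stalling proliferation. The parallel increases don't yet prove that arginase causes the suppression, so I would next add nor-NOHA or extra L-arginine to the cocultures, with an iNOS inhibitor for comparison. I expect arginase inhibition to restore a substantial part of the proliferation.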